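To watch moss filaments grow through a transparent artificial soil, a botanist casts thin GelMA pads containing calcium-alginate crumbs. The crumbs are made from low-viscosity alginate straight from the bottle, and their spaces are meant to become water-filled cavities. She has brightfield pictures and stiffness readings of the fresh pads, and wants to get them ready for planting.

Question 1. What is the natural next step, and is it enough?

Most people would simply soak the pads in citrate. That liquefies the crumbs, but their long chains can stay caught within GelMA.

Question 2. What should change?

Start again with shorter chains, near 16 kDa. Stir covered 20 mg/mL alginate for three days at 80 °C, dialyze (3.5 kDa cutoff) and freeze-dry. Allow 1 mm pads 48 hours in citrate before planting.

Question 3. How will she know it worked?

Not every lab sees clearance, so she should label heated and untreated alginate with fluorescein and compare pad interiors before and after soaking.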